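In LC-MS protease stability assays, a peptide can oxidize without being cut. Synthetic human Elabela-32 does this when shaken with rat neprilysin at 37°C: the oxidized form starts as a small fraction and can approach half the total within two hours, with no detectable cleavage. Following only the unmodified peptide would make this resistant peptide look like a substrate and give it a spurious proteolytic half-life.

The error arises because oxidation changes the peptide's mass. The chain is still full length, but its ions fall outside the window set for the unmodified form, so selected ion monitoring counts it as lost.

What drives the oxidation in this assay is not established. Something in the enzyme preparation is one possibility. Another is that air or trace oxidants act regardless of the enzyme, during warm shaking or while samples await injection. A matched no-enzyme control would reproduce the oxidation only in the second case, whereas measuring it in the reaction itself works in both.

1. Before choosing ions, run full scans (m/z 300–1200 for Elabela) of the reaction at 0 and 120 minutes. Look for oxidized full-length peptide as well as fragments. Each added oxygen adds 16 Da, shifting an ion of charge z by 16/z. A cut inside a disulfide loop adds 18 Da without releasing fragments, so reduce the disulfide if the shift is ambiguous.

2. Monitor the unmodified and oxidized full-length forms in every aliquot. Sum their peak areas, normalize to an internal standard, and express that total relative to time zero as the uncleaved fraction.

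3. Check the sum, which assumes that the forms give similar signals per mole. If the total drifts as oxidation rises and full scans show no fragments, first try calibrating with an oxidized standard. A falling total with growing fragments indicates cleavage.

4. If you want to correct from a no-enzyme control instead, first incubate the peptide with and without enzyme side by side, and scan both promptly. An equal rise in oxidation means the control can account for it. An unequal rise means it would miscorrect.

Don't assume that this extent of oxidation carries over to other peptides, proteases, reagent lots, buffers or plasma. Check first with the full scans.

Monitoring only the unmodified ions is still right when oxidation stays negligible throughout, or when fragments quantitatively account for the loss. It is also right when you want to know how much chemically unchanged peptide remains, since oxidation is then a real loss.

When the question is whether the protease cuts the peptide, look for oxidized full-length peptide and count it as uncleaved before calling any loss proteolysis.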